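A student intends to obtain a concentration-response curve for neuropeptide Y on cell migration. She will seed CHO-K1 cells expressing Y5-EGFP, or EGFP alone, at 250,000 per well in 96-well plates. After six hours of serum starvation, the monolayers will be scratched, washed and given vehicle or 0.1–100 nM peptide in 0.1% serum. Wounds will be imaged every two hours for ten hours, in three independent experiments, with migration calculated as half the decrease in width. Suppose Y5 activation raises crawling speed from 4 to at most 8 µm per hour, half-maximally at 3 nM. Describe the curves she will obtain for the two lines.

Half the decrease in wound width is the distance advanced by one edge, so it corresponds directly to crawling speed multiplied by time. Over ten hours, basal movement gives 40 µm and maximal stimulation gives 80 µm. The gap therefore narrows by only 80–160 µm, and a typical scratch several hundred micrometres wide will stay open, so closure will not flatten the top of the curve.

Cell division could also fill the gap, particularly if Y5 signalling is mitogenic. To distort the curve, it would need to add a sizeable part of the 40 µm response. However, CHO cells take roughly 14–24 hours to double even in full serum, and these are crowded, starved and followed for just ten hours in 0.1% serum. Cells newly stimulated to cycle would mostly not divide within that window, so proliferation should contribute little.

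The seeding density is high, at roughly 800,000 cells per square centimetre, several times what confluence requires. Piled cells could lift during scratching and leave ragged edges. Washing will remove loose cells, however, and both lines and all doses share the density. Provided the first images show attached edges, this should mainly add scatter; if sheets peel, she should seed fewer cells.

The Y5-EGFP line should therefore give a rising sigmoid against log concentration. Assuming a Hill slope of one, migration at ten hours is 40 + 40C/(3 + C) µm, with C in nM. That gives 40 µm with vehicle and about 41 µm at 0.1 nM, 50 µm at 1 nM, 60 µm at 3 nM, 71 µm at 10 nM and 79 µm at 100 nM. The EC50 will be near 3 nM and the maximum about twice baseline. The EGFP-only line, lacking an appreciable endogenous NPY response, should stay flat at about 40 µm, assuming the same basal speed.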